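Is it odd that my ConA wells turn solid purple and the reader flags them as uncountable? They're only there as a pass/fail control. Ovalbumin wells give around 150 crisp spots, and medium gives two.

No, that's normal. ConA activates so many T cells that the spots merge and the reader can't separate them, which counts as a pass. With 150 crisp ovalbumin spots over a background of two, your assay is working well, so record the wells as "confluent, pass" and leave the development time alone. If the flag becomes a nuisance, plate about 25,000 to 50,000 cells in the ConA wells only.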